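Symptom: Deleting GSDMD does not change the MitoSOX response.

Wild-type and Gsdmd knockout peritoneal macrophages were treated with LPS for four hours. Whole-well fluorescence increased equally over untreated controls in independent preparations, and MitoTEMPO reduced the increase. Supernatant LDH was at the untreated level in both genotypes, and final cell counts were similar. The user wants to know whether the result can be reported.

Action: Report the comparison as measured. Equal readings can mislead when wild-type cells rupture and drop out of the signal while knockouts remain. That situation calls for parallel wells with 5 mM glycine, which suppresses rupture while sparing GSDMD pores. Here, LDH stayed at baseline and counts matched, so there is no lysis for glycine to prevent. Subtract blanks, normalize each genotype to its untreated control, and compare as usual. The data argue against a large GSDMD contribution to mitochondrial ROS with this treatment at four hours.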